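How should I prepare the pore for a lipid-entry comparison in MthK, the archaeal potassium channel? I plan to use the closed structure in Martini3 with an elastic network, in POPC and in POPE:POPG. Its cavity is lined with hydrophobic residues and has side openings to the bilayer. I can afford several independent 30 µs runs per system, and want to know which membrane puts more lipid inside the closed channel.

Slow lipid exchange is the usual concern, but independent runs of that length give you reasonable sampling and a way to judge it.

I would think more about holding a greasy cavity in a nearly fixed shape. Whether water remains in such a space can depend on small movements of its walls. Suppress those, and the cavity may stay full when it ought to empty, so anything entering it meets the wrong environment.

Here the network fixes the walls, and lipids must compete with the water left inside. If closed MthK normally dries and your model doesn't, you could underestimate entry and find a membrane preference that the closed channel lacks. For MthK this is a suspicion. The evidence comes from the related BK channel, which can stay wet in Martini3, possibly owing to the network, and where drying raises lipid occupancy and nearly abolishes the effect of composition.

Make hydration a controlled variable by preparing both membranes with a wet pore and a dry one. To dry it, remove the cavity water and give water beads a spherical flat-bottomed restraint. In GROMACS, a negative radius makes this repulsive, and every water's reference coordinates go at the cavity centre. Start from BK's 1.1 nm, then tune radius and force constant until only the cavity stays empty. The sphere won't follow the protein, so use backbone restraints of about 1 kJ/mol/nm² throughout. Compare membranes within each condition, and use atomistic water counts, if available, to judge which represents closed MthK.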